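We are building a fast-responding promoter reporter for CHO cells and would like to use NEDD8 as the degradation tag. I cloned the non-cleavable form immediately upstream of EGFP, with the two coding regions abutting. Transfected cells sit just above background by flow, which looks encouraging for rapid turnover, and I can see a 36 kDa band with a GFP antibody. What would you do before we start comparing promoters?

I would reclone it with a spacer first. In mammalian cells, NEDD8 placed right against GFP's N-terminus suppresses most of the fluorescence. Your weak signal may therefore reflect dark protein as well as fast removal, and even a strong promoter could look feeble. The band tells you only that the fusion is intact.

Eight intervening residues can bring the light back while leaving the protein unstable. That is known for just one spacer and one mouse line, so try two designs in CHO.

To tell dark protein from scarce protein, make it accumulate. Treat with MLN7243 at 10 µM for two to three hours, keeping untreated wells for comparison. Analyze part of each sample by flow and the rest on a GFP blot within its linear range. Divide the drug-induced change in mean fluorescence by the change in band intensity. Do the same for a proven destabilized GFP on that blot, and reject designs that fall severalfold below it.

Finally, blot a cycloheximide chase. Start the promoter comparison once you have a construct that is both bright per molecule and short-lived.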